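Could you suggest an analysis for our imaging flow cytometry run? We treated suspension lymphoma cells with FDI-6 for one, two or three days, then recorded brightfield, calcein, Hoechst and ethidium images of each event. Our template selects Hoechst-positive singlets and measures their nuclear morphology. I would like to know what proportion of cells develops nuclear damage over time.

Gating on Hoechst is customary, but it discards treated cells whose nuclei no longer stain, and ethidium may not catch them. You could lose around half, although this is unestablished for lymphoma, so browse the rejected images.

Rebuild the singlet gate from calcein and brightfield, retaining ethidium-positive dead cells. Reacquire if collection required Hoechst signal. Within each body, score the nucleus as intact, fragmented or undetectable, and report each class over all cells at each time. Before interpreting absent staining as DNA loss, fix an aliquot and try a different DNA dye.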